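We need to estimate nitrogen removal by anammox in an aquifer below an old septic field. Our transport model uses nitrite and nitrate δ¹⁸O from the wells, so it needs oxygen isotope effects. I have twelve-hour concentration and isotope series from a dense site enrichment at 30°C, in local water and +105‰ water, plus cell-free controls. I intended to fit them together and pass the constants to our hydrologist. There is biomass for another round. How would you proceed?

Use that biomass to check whether your constants depend on the water. True isotope effects cannot, but fitted ones can when cells rapidly exchange nitrite oxygen. The probable reason is that labelling enlarges errors from exchange the model misses. A joint fit to your two extremes could look excellent while passing that bias into the removal estimate.

1. Incubate triplicates in local, +25, +55 and +105‰ water, with every biomass batch represented at every level. The added levels separate drift from noise.

2. Write isotope mass balances in which exchange changes nitrite δ¹⁸O at k(δwater + εeq − δnitrite). Hold εeq at about 12‰, and set k to your cell-free rate plus a fitted biological rate. Describe new nitrate as ⅔δnitrite + ⅓δwater − E. Here E = ⅔εoxidation + ⅓εwater, and εwater describes incorporation of water oxygen.

3. Fit every bottle alone and plot each parameter against water δ¹⁸O. This step matters most. Do not exempt E, which is better determined than its components yet can still shift by several per mil. Pool only if nothing trends.

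4. If there is drift, impose a series of common k values and refit. Inspect every parameter again, since flattening one may leave another sloping.

5. Report surviving drift as model uncertainty. Give your hydrologist the local-water estimates as working values, and have removal recomputed over the full range. Use the strongly labelled bottles chiefly to constrain exchange, and reassess that rate for the aquifer's much sparser cells.

6. Allow isotope effects of either sign, and compare posteriors with priors. An imposed sign proves nothing, and a posterior resembling its prior mostly repeats your assumption.

The evidence behind this precaution is narrow. The cause of drift is unconfirmed, and even unlabelled estimates may be biased, so include your plots with the removal figures.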